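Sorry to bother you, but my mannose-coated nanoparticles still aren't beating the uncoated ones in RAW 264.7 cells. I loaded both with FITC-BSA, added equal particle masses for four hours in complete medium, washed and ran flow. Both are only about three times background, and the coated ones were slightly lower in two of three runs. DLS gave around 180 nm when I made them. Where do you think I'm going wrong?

I'd suspect the cells first, since unstimulated RAW 264.7 often express little mannose receptor (CD206). Stain for it, and try 20 ng/ml IL-4 for 24 to 48 hours. If it stays low, use IL-4-treated bone marrow macrophages.

Your readout may also hide a difference, because FITC dims in acidic endosomes and equal masses needn't carry equal dye. Compare fluorescence per milligram, check leakage, and switch to Alexa Fluor 647-BSA.

Finally, serum may mask the mannose, or the particles may have aggregated. Repeat DLS in medium and check mannose accessibility with concanavalin A.

Next run, try one hour serum-free, with and without 1 to 2 mg/ml mannan added 30 minutes beforehand, plus a 4 °C binding control. If mannan selectively reduces coated particle uptake, your targeting works.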